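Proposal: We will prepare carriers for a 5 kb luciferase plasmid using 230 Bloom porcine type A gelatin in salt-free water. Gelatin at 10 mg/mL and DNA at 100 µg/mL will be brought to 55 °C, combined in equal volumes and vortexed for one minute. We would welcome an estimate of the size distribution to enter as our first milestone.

Review: The estimate depends on the fact that your complexes form while one component is thermally unfolded. Looser chains sound better for wrapping a cargo, but unfolding can also remove structure that compact packing relies on.

That may be what happens to gelatin, whose helices disappear above about 40 °C. The explanation is tentative, but as written you should expect roughly 500 nm and a very broad spread. Your milestone would badly understate what these materials can do.

Please use 55 °C to dissolve the gelatin, then settle both solutions at 37 °C before combining them. Expect around 200–250 nm and a much narrower distribution, which a ratio screen may improve further. Move the remaining heating to after assembly, where alternating 55 and 0 °C offers stabilization without a crosslinker.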